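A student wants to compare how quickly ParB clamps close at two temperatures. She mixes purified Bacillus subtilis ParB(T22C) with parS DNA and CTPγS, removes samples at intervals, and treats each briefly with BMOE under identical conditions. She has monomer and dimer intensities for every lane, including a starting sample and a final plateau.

Dimer fraction fails as a loading measure in cells, where hydrolysis apparently leaves bound ParB open. Here CTPγS resists hydrolysis and the target is closure itself, so the usual reading holds.

Let c be the closed fraction, e its cross-linking efficiency and b the background yield from open protein. Then f = dimer / (dimer + monomer) = ec + b(1 − c), which is linear in c. Progress toward the plateau is therefore (f − f_start) / (f_plateau − f_start). Plot this against time and compare the times at which it reaches one half.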